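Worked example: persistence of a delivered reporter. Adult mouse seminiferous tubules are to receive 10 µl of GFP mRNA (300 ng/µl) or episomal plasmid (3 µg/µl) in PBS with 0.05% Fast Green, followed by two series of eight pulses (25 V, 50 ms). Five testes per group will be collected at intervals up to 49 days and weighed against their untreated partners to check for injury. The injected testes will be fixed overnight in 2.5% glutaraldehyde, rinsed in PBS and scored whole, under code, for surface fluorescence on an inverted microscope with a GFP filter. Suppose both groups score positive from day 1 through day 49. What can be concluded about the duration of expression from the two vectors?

I'll start with how long each signal could last. Each testis receives 3 µg of mRNA or 30 µg of plasmid. The mRNA probably has a half-life of hours to a day, and GFP roughly a day, so 49 days allows dozens of halvings. Germ cells might stretch that signal to a few weeks, while plasmid could plausibly last longer. Unbroken positivity in both groups makes me wonder what else is glowing.

Testis has some natural fluorescence, particularly from Leydig cell lipofuscin. That could confuse faint signals, but it is usually distinguishable from bright, transfected tubule segments.

The fixative is a much bigger problem. At 2.5%, glutaraldehyde is about 0.25 M, and overnight it reacts with abundant tissue amines to form products that fluoresce strongly through a GFP filter. I'm comparing roughly tens of millimolar reactive groups across the entire surface with perhaps micromolar GFP in a minority of cells, itself partly dimmed by fixation. PBS cannot rinse away those covalent products. I would expect an uninjected testis to glow too, but the untreated partners are only weighed, so that would go unnoticed.

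I therefore can't conclude anything about the duration of expression from either vector, or that they persist equally. The positive scores most likely reflect glutaraldehyde-induced fluorescence. I would repeat the series by imaging fresh testes, or after brief paraformaldehyde fixation, alongside untreated and vehicle-electroporated testes at identical settings, and confirm late positives by anti-GFP immunoblotting or staining.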